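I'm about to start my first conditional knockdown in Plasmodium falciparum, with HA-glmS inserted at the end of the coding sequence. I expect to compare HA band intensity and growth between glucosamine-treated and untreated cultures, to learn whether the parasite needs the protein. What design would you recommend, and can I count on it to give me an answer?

Use four conditions: the untagged parent and your tagged line, each with 0 or 5 mM glucosamine. The insertion alone can change expression. It more than doubles protein at pfut, where a convincing loss of HA signal leaves parasites only a little short of normal. How widely this applies is still uncertain.

After about five days, blot stage-matched samples with an antibody that recognises the native protein, and correct to tubulin. Multiply the baseline (untreated tagged/untreated parent) by the fraction remaining (treated tagged/untreated tagged), and report all three numbers. Record growth over three cycles, since effects can emerge late, and make sure the treated parent is unaffected.

No, an answer about the gene isn't guaranteed. The design does correct your estimate of depletion, whatever causes a shift. It won't deepen the knockdown, or distinguish possible causes such as stabilised RNA and disrupted 3′ regulation.

If the untreated lines agree in expression and growth, and the parent tolerates glucosamine, compare within the tagged line. Otherwise, read everything against the parent, and move to conditional deletion if protein remains close to normal.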